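When does weak binding misrepresent supply?

Some soluble, histidine-tagged proteins escape the nickel columns meant to capture them. Their tags are possibly concealed, though other explanations remain open. A long incubation with mild detergent improves recovery.

HIV envelope protein can be plentiful on cells yet barely stain, because a sugar chain shields the antibody's site. Antibodies directed elsewhere reveal it. Both cases mistake poor binding for scarcity.

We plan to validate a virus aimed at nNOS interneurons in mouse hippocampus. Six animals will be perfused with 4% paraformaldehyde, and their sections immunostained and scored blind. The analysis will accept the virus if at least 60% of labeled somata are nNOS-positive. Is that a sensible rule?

The rule again equates binding with presence, so anything limiting access will pull the score down.

| Part | Column | Envelope | Neurons |
|---|---|---|---|
| Site | Tag | Antibody site | nNOS epitope |
| Obstacle | Uncertain | Sugar | Probably crosslinks |
| False verdict | Little protein | Poor expression | Leaky virus |

A good virus could score below half and fail. Here the obstacle comes from preparation, so change that before setting any threshold.

Use brief 1% paraformaldehyde throughout, since merely shortening 4% fixation may not help. Pilot cold immersion for one, two and four hours, with 4% tissue stained alongside. Calculate overlap per mouse, and treat it as a minimum, because some neurons stain only in their processes. Do not set background from pyramidal cells, which show nNOS after light fixation.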